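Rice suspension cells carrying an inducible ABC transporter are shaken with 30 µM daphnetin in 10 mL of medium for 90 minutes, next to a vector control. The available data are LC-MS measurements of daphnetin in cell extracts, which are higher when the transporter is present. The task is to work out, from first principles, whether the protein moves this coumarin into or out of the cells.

Begin with conservation of material. Each flask receives A = 300 nmol. Some stays free, some is glycosylated, and either form may end up on either side of the membrane. Thus A = C + M + L, where C is parent plus conjugates in cells, M is the same sum in medium, and L is whatever goes unrecovered.

The existing measurement is P = fC, where f is the unconjugated share inside. Comparing lines gives

P(expressing)/P(control) = [f(expressing)/f(control)] × [C(expressing)/C(control)].

Reading P as accumulation assumes that f stays constant. With rapid conjugation, however, f is small and has room to rise severalfold. Whenever it rises by a greater factor than C falls, an exporter increases P. The cause of such a shift is unsettled, and its frequency is unknown. Replication cannot remove it.

We therefore need a quantity independent of f, namely R = C/(C + M). Its requirements dictate the procedure.

1. Every form must be counted, so compare fed with unfed controls, noting background and searching for isomers at increments of 162.053 Da per hexose. If conjugates are negligible, the parent in both fractions suffices.
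2. Only the transporter should differ, so match cell density and inducer treatment.
3. The distribution must be preserved, so filter and promptly freeze cells and medium.
4. The terms must be additive, so extract cells in acidified methanol, assay both fractions against parent and glycoside standards, and convert to nanomoles per flask.
5. L must not drive the difference, so check that (C + M)/300 is similar between lines.

A fall in R accompanied by a rise in M now supports net export, whatever P does. A rise in R with a fall in M supports import. If only f changes, suspect metabolism or compartmentation.

Because R pools the chemical forms, it cannot reveal which one crosses the membrane. That requires a cell-free assay, for example with purified protein in liposomes.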